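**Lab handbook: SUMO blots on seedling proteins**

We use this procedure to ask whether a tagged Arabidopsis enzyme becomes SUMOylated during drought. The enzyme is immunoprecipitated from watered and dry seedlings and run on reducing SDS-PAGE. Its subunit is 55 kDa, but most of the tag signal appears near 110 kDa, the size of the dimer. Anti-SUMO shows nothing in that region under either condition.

Recording "not SUMOylated" now could be a false negative. A dimer that survives SDS can hide SUMO on the membrane while displaying its tag. Convert it to monomers before judging.

1. Immunoprecipitate with NEM to inhibit SUMO proteases, and split the beads equally so that lanes are comparable.
2. Prepare one portion as usual, as the dimer reference.
3. Give the others prolonged incubation in reducing 2× SDS loading buffer to expose buried epitopes. No condition is universal, so try 5, 15, 30 and 60 minutes at 95°C.
4. Blot for the tag and choose the mildest treatment giving nearly all monomer. Monomer must increase, because a fading dimer could mean protein loss.
5. Probe reference and treated samples for tag and SUMO. Expect a shared band near 70–75 kDa for one SUMO.
6. Confirm specificity with SUMO protease. Include a SUMO-positive control, since a blank is otherwise uninformative.

Evidence for masking is thin, so check whether signal emerges as your own dimer dissociates.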